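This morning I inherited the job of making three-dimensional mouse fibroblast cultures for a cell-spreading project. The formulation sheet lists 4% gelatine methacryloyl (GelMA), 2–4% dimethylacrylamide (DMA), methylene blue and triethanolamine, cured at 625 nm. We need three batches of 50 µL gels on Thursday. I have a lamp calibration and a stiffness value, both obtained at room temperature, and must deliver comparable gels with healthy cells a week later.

What will the cells be sitting in when the light switches off? A short cure can leave most of the DMA unreacted, so their exposure lasts until I wash it away. DMA does much less damage near 4 °C than at body temperature, probably through slower uptake. My habit of rushing gels into warm medium would make the remaining monomer more dangerous. The cells must stay cold until washing is finished.

Before Thursday, I will choose 2% DMA, move the lamp into the cold room and rehearse without cells. I need to learn the lowest temperature at which the ink still pipettes. I also need to recheck the exposure, since the reaction runs slower there. My starting point is ten minutes at about 44 mW/cm², and I will accept it if the gel remains whole after an hour at 37 °C. Merely chilled gelatine would melt.

On the day, I will follow this order:

1. I refrigerate the moulds and medium, dissolve the GelMA warm, and cool the ink to its working temperature.
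2. I harvest separately for each batch, because ice will not keep waiting cells healthy for hours, then mix and cast without delay.
3. I cure at 4 °C.
4. Still at 4 °C, I soak each gel twice for ten minutes in 3 mL of medium, allowing longer for thick gels.
5. I exchange the medium once more and finally move to 37 °C.

All batches get the same timed chill. This recipe should end up about as stiff as before, but other GelMA gels stiffen with prechilling, so I will measure mine, including room-temperature controls.

Those controls also matter because the protective effect is known from just one cell line and chemistry. I will assess viability and spreading on days 0, 1 and 7. The first stain will be optimistic, and losing roughly a third overnight would still be compatible with recovery.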